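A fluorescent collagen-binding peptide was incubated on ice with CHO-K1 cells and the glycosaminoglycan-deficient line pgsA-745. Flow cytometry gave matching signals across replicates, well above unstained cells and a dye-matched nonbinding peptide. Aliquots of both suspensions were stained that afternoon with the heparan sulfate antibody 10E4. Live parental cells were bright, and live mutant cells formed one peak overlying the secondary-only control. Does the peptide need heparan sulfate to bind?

The single negative 10E4 peak, obtained from the very suspension used for binding, decides how to read this result.

To see why, let a cell without heparan sulfate (HS) give mean signal B, and let HS add D. The parent then averages B + D. If a fraction f of the mutant culture makes HS and binds like the parent, that culture averages f(B + D) + (1 − f)B, or B + fD. Subtracting gives:

Observed difference = (1 − f)D.

A difference near zero therefore means either that D is small or that f approaches one. The second possibility matters when HS-producing cells have overtaken a mutant stock, which can happen even at low passage and calls for subcloning.

Here f was effectively zero at the time of the assay, so the observed difference estimates D directly. The controls also exclude background as the source of the matching signals.

Go ahead and report HS-independent binding under these conditions. There is no reason to subclone.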